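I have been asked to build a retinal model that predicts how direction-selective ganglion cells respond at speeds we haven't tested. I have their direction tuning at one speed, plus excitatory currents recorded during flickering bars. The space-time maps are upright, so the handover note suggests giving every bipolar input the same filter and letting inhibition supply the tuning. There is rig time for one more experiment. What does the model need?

It needs measured input filters. Each bar drives many overlapping inputs, so an upright map cannot justify making them identical. Inputs with matching kinetics but different sizes, orientations or surrounds can give nearly as much selectivity as a kinetic gradient.

I'll spend the rig time imaging glutamate at individual terminals during bar noise at several orientations, then regress width, elongation, surround and timing against position along the preferred axis. Only simulations support this concern, so I'll check whether the summed filters predict held-out motion responses at several speeds.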